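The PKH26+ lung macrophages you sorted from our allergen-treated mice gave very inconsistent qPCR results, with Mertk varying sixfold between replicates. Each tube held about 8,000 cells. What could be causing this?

The likeliest cause is variable RNA recovery from so few cells. Eight thousand macrophages yield only nanograms to a few tens of nanograms, and cells are easily lost on tube walls or during pelleting. Allergic lungs are also rich in eosinophil RNases. Next most likely is a varying cell mixture, because PKH26 marks phagocytosis rather than identity. Alveolar, interstitial and recruited macrophages may all carry dye. Dendritic cells can acquire it transiently during allergen challenges, possibly by eating labeled cells, and eosinophils can come along in doublets, both diluting the Mertk signal. Real variation in allergen response could contribute if each replicate is a different mouse.

The raw Ct values are the quickest way to distinguish these, since sixfold is about 2.6 cycles. If wells from the same cDNA differ by over half a cycle, especially above Ct 30, suspect scarce template or pipetting, and check melt curves if you use SYBR. If wells agree but reference genes vary widely between tubes, suspect recovery or degradation. If references are steady and only Mertk moves, compare it with each sample's dye brightness, scatter and Siglec-F profile in the sort files. If the panel allows, look for dendritic cells (CD11c-positive, MHCII-high, CD64-low) in those same sort gates, since saline controls or other harvest days may look clean.

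Next time, I'd gate out dendritic cells and sort live, single, Ly6G-negative, CD64-positive, PKH26-positive cells, separating CD11c-positive, Siglec-F-high alveolar residents from Siglec-F-low macrophages. Bring an allergen-treated mouse without dye to set the gate, because autofluorescence can pass for PKH26. Keep digestion times identical and samples cold afterward, and reserve a small separate collection for a purity check.

Collect equal numbers, ideally 20,000, directly into 350 µl of RLT Plus with 1% beta-mercaptoethanol in low-binding tubes. Vortex, spin briefly and freeze on dry ice. Extract everything together on micro columns, run triplicates, and normalize to two references that are stable with allergen, testing Hprt and Tbp first.

For the existing samples, rerun any remaining cDNA with two references, using 10 to 14 cycles of targeted preamplification if template is limiting. If qPCR stays noisy, measure MerTK by flow, bearing in mind that inflammation and digestion can reduce surface staining.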